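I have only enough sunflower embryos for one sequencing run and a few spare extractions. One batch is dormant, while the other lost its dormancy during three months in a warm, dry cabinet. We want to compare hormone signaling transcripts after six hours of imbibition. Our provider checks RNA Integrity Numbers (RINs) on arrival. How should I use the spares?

First, spend them on a side-by-side pilot of both batches, and use it to negotiate the provider's threshold. Warm afterripening can leave fully germinable seeds about two RIN units lower, near 6, even after imbibition. The size is uncertain for sunflower, which is why you need the pilot.

If stored embryos score uniformly lower while dormant ones remain intact, repeating extractions would probably waste material. Keep those samples and use one degradation-tolerant library method throughout. Because integrity and dormancy then change together, statistically correcting for RIN could also remove genuine hormone signaling differences.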